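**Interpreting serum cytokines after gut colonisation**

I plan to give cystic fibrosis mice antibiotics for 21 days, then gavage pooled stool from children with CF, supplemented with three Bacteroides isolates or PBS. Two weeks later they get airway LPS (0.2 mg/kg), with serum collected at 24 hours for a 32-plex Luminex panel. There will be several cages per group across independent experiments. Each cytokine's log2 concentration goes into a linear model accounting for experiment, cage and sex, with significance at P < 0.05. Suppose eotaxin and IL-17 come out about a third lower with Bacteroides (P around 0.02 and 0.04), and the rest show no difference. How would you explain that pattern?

I can see a tempting biological story here. Bacteroides make propionate and other metabolites that can influence systemic immunity, and lower IL-17 and eotaxin could reflect a dampened response to airway LPS. Before explaining why those two moved, though, I need to ask what this panel would show if the supplement did nothing.

With 32 tests at P < 0.05, I would expect 1.6 false positives on average. If the tests were independent, the chance of at least one would be about 81%, and of at least two about 48%. Cytokines are correlated, so those percentages are rough, but the expected count stays the same. Accounting for experiment, cage and sex helps make each individual test valid, but it does nothing about the number of tests.

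Are these two strong enough to stand out anyway? The Bonferroni threshold is about 0.0016, and a 5% false discovery rate would need the smallest P value to reach that level or the second smallest to reach about 0.003. Values of 0.02 and 0.04 miss by more than tenfold. A reduction of a third doesn't rescue them, because effects selected for crossing a threshold tend to be overestimated. I would also expect broad dampening of the LPS response to show some support in related readouts such as G-CSF, KC or IL-6, although modest changes could have been missed.

So I wouldn't assign this pattern a mechanism. Two marginal hits out of 32 are about what chance produces, and they neither establish nor exclude an effect of Bacteroides. I would report all 32 effect estimates with confidence intervals and adjusted P values, stating that none survives correction. If IL-17 and eotaxin are the real hypothesis, I would name them as primary endpoints before collecting data, or test them in a fresh cohort powered for a reduction smaller than a third.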